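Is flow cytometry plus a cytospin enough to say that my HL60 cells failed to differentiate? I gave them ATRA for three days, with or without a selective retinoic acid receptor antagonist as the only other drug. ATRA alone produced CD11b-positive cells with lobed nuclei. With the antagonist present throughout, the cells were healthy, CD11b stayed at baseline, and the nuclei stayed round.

Yes, that supports a block. These readouts become unreliable with a prenylation inhibitor such as L-778,123, which keeps surface CD11b low and nuclei round in cells that are still differentiating. That situation calls for granulocytic mRNA measurements and a washout after 24 hours. Your only added drug acts on the receptor through which ATRA starts the transcriptional program, so there is no comparable reason to suspect hidden differentiation. Gate on live single cells, compare CD11b with your controls across independent repeats, and report inhibition, using the cytospins as support.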